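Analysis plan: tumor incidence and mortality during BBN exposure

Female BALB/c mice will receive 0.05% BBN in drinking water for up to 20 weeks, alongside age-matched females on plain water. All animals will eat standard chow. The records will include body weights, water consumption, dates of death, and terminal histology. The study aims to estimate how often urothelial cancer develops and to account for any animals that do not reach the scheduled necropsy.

Weight loss and early death will be provisionally attributed to invasive urothelial carcinoma of the renal pelvis or ureter. In this strain and sex, expect it in nearly nine in ten evaluable mice by weeks 17–20, and bladder cancer in a fifth or fewer. Bladder histology alone would make cancer deaths look like nonspecific toxicity.

1. Schedule necropsy near week 17, allow for earlier losses, and monitor weight, hunching, and hematuria from the first month.
2. Collect both kidneys, both entire ureters, and the bladder from every mouse, including those found dead. Section pelves and ureters regardless of appearance, using untreated mice as the normal reference.
3. Fix and record the chow, because diet can change the tumor site.
4. Report sites separately. Upper tract incidence is (left-positive + right-positive − bilateral) / mice examined. Bound it by including unexamined deaths first as negative, then as positive.
5. Retain the attribution when declining mice show invasive upper tract tumors and normal water intake. Otherwise, investigate other causes.

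These expectations rest on limited evidence, so a pilot will check site and timing with our supplier and chow.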